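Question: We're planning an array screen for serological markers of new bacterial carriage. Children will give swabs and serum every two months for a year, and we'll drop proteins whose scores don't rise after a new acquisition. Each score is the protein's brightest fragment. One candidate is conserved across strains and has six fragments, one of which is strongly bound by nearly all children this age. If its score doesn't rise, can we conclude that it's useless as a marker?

Best answer: You would be rejecting a whole set because its largest member failed to move. Being largest and being responsive are different properties, and a signal already near its upper limit may have the least room to respond. Selecting by size can thus select the least informative part.

That widely recognised fragment could be on a plateau or saturated before any new acquisition. If so, and it remains the brightest afterwards, your score will show no rise even if the other five respond well. You could discard just the marker you're looking for. This behaviour is documented for only a narrow group of proteins, so test your candidate for it.

Calculate correlations over visits between each pair of fragments, on normalised log signals, and average over pairs and children. For a strongly bound protein, a result no better than the unreactive ones should send you to the individual time courses and raw spots. Don't delete the bright fragment just for being bright. If you suspect stickiness, probe with unrelated human monoclonals, which shouldn't bind if the signal is specific. If that fragment is steady while others respond, take the mean of all six log signals at each visit, and compare it with the separate fragment trends before dropping the candidate.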